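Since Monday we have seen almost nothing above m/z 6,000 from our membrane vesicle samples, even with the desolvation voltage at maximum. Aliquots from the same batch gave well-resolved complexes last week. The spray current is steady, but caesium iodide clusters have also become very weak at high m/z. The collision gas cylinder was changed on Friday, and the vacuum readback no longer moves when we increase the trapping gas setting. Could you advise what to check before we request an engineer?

The collision gas is almost certainly not reaching the instrument, most likely because something was left closed during Friday's cylinder change. Large ions need that gas for cooling and trapping, which explains both the weak caesium iodide clusters and the unresponsive readback. More desolvation voltage cannot compensate.

I would check these in order:

- Confirm that the cylinder is full, contains the correct gas and grade, and has its main valve open. Then check the regulator outlet valve and every inline shutoff, since the gauges can read normally upstream of a closed valve.
- Set the delivery pressure to the value in your instrument manual. Regulators are often wound fully down for a changeover.
- Trace the line to the correct inlet, looking for kinks or a partly seated quick connector.
- Test for leaks by pressurising the line, closing the cylinder and watching the high pressure gauge for ten minutes. A quick fall suggests a leak, which could have emptied the cylinder over the weekend. Locate it with an electronic detector and remake the fitting.
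- Purge the line as the manual describes, because air will have entered during the swap.

After each fix, step the trapping gas from low to high with the instrument operating, allowing a minute to settle. The vacuum readback should rise and fall with it, and last week's logs will give you the expected values. Once it responds, reload last week's tune file, including the original desolvation voltage, and confirm that caesium iodide has recovered before using more vesicles. Keep those aliquots frozen meanwhile.

If the readback stays flat with the correct pressure at the inlet, restart the control software and reset the electronics by the manual's procedure, without venting. If that fails, request the engineer for a probable stuck gas control valve, controller fault or blocked restrictor. Send them the readbacks at both gas extremes and your before and after calibrant spectra.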